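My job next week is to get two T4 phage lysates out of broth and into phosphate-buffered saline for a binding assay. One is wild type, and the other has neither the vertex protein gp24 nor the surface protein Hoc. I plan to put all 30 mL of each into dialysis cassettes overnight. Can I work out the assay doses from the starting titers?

I shouldn't assume those titers will carry over. In hollow-fiber concentration into this buffer, T4 missing both proteins loses more infectivity than other tested variants. Whether dialysis does the same is uncertain, but if so, I would underdose the mutant.

I'll take three small portions per strain. One stays untouched, one gets diluted at least 100-fold into the buffer, and one gets dialyzed, all for the same time at the same temperature. Replicate plaque assays before and after give me recovery: (final titer × final volume)/(starting titer × starting volume). Including volume corrects for dilution and cassette swelling.

If untouched mutant declines, I'll work colder or faster. If buffer alone hurts, I'll try phosphate-free saline with 5–20 mM calcium chloride. If only dialysis hurts, I'll try Sepharose 4B size exclusion after centrifugation and 0.22 µm filtration.

My benchmate asks, "Can you count on that column? What if it's no better?"

It gives infectious stocks of these mutants, but it dilutes them and has no proven yield advantage. If both routes lose phage while buffer alone doesn't, I'll look for clumping or sticking. I'll use whichever recovers more and dose from its final titer.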